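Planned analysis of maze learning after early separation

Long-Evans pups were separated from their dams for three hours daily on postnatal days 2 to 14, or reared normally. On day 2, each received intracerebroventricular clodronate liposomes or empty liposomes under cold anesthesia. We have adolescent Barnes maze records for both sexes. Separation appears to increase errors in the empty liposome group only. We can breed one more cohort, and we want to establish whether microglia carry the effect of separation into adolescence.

Microglia engulf empty liposomes, and in newborn rats this can alter the cells. Our separated controls therefore experienced stress plus a possible second challenge from the particles, cooling and injection. Clodronate removes the cells that respond to all of these, so it could be preventing a deficit that separation alone would never cause.

1. In the new cohort, assign pups under both rearing conditions to no injection, saline, empty liposomes or clodronate liposomes. These eight groups matter most, because enlarging the original four cannot separate the explanations. Give all injected pups the same anesthesia and volume.
2. About 24 hours after injection, compare microglia in additional saline and empty liposome pups. Score the percentage of unbranched cells, which can shift when average branching does not. Count a change in either direction.
3. Within each sex and treatment, calculate D = mean errors after separation minus mean errors after normal rearing, accounting for litter.
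4. Estimate three contrasts with confidence intervals. D(saline) minus D(uninjected) tests the procedure, D(empty) minus D(saline) tests the vehicle, and D(clodronate) minus D(empty) tests depletion.
5. Read similar deficits in all three controls, reduced by clodronate, as support for a microglial role in separation alone. A deficit confined to empty liposomes suggests a vehicle interaction. One present with saline and empty liposomes but absent without injection implicates the procedure. Wide intervals leave the question open.
6. Count microglia over the following two weeks to establish how long depletion lasts, and check whether clodronate impairs normally reared rats.

The evidence that the vehicle changes microglia is limited, and its contribution to behavior remains a hypothesis that these groups will test. Until then, provided the existing interaction holds, we will say that separation impaired rats given empty liposomes and that depletion prevented this. We will add that the impairment may require the liposomes or the procedure.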